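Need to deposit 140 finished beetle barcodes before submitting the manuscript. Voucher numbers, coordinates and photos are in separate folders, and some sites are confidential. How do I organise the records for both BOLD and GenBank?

Build one master spreadsheet, upload to BOLD first, then use BOLD's GenBank submission tool, which saves entering everything twice and links the records.

Give each beetle one row and a unique Sample ID, ideally based on its voucher number, and use that ID in the FASTA headers and photo filenames. Following BOLD's current specimen template, include taxonomy, identifier, voucher number, holding institution, collector, date, country, locality and decimal coordinates.

Deal with the confidential sites before uploading anything. Keep exact locations in your private master, and make a submission copy with coordinates omitted or rounded, say to 0.1 degree (roughly 10 km), if the landowner or permit allows. State that they have been generalised. Check locality names and labels visible in photos too, and strip GPS metadata from the images.

Then work in this order, trying five records first to catch formatting problems:

- Create a private BOLD project and submit the specimen data, since everything else attaches to those records.
- Upload the photos with the image spreadsheet, then the sequences, with primer details and traces if you have them.
- Check for stop codons, frameshifts and contamination flags, and build a Taxon ID tree to spot swapped labels. Corrections are easiest before there are two databases to update.
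- Gather the records into a dataset, request its DOI and submit to GenBank. Vouchers should appear as institution:collection:number, omitting the collection code if there is none.

Allow a few weeks for accessions. You can request a hold until publication, but check whether the journal wants reviewer access. If time is tight, submit directly through NCBI's Submission Portal using the metazoan COX1 option, with a FASTA file and source table exported from the same submission copy. Then add those accessions to BOLD and skip its transfer, to avoid duplicates.

In the manuscript, cite the dataset DOI and include a supplementary table of species, vouchers, BOLD Process IDs and GenBank accessions.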